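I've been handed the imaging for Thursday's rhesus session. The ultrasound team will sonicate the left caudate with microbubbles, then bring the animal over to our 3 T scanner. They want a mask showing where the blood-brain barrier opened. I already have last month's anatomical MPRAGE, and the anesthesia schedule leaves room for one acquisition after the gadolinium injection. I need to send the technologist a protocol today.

What must I distinguish? A weak leak could disappear into MPRAGE's gray-white contrast. FLASH would flatten that background, but gadolinium will still be circulating, and I could end up tracing bright vessels. I need the blood dark too.

I'll request T1-SPACE, the T1-weighted 3D variable-flip-angle turbo spin echo, at TR 700 ms and TE about 6.4 ms. Moving blood fades along its echo train, leaving stationary enhancement for me to trace. Since other labs report mixed results, I'll verify that large vessels look dark and the right caudate has no matching spots.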